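In a flask of salts and glucose, nitric oxide lets most E. coli survive the antibiotic imipenem. In rich broth, it hardly helps. Nitric oxide inhibits respiration, and well-fed cells probably have other ways to keep their membranes energised, which the drug needs in order to kill.

Now take fluorescent calcium sensors built on calmodulin. Two variants may perform similarly in a simple buffer and very differently in cells. Cells contain magnesium, which raises the background glow of some variants more than others, and the buffer leaves it out.

The chemistry is unrelated, but each convenient test removes the circumstance in which a property counts.

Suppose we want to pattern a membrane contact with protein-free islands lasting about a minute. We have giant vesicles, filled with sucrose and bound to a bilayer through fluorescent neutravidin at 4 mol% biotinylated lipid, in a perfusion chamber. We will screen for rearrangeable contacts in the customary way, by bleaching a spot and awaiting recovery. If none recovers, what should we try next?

That screen asks bonds to move with nothing pushing them. It is our broth, or our simple buffer, and mechanical load is our lean diet, or our magnesium. Trusting it, we would underrate mobility and discard usable contacts.

The analogy tells us to try a load, but what happens next is a fact about these membranes. A water blister stretches the bonds, driving them toward close contact far harder than diffusion does. They move aside intact and leave a dark island.

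So keep the preparation and apply a hyperosmotic shock of 100–150 mM, since 25 mM opens almost nothing. Image lipid and linker separately at once, checking that islands coincide with domes and that total background-subtracted linker signal is conserved. At this crowding, expect small islands around the margin. For larger ones reaching farther inward, use fewer bonds or longer spacers.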